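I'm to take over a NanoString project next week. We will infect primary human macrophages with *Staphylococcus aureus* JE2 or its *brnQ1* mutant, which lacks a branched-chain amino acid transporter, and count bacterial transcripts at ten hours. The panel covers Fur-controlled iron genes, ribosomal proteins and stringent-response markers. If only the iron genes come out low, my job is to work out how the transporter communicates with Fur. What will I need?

First I need to know whether the mutant can switch on anything at ten hours. In these macrophages, amino acid shortage leaves this strain broadly unable to induce genes, while its ribosomal and stringent-response transcripts still match wild type. My panel would make that look like an iron story, just as sequencing would.

So the essential experiment is to ask for a new, unrelated response inside the macrophage, at the hour we collect RNA.

I'll put anhydrotetracycline-inducible Cerulean into both strains and confirm that it lights up in culture. Then I'll infect separate wells for a one-hour start and a ten-hour start, giving each 300 ng/mL inducer or vehicle for two hours. After fixing and permeabilizing, I'll stain all the bacteria with 1 µg/mL BODIPY FL vancomycin for 20 minutes. My score is Cerulean-positive bacteria divided by stained bacteria, from at least ten fields per sample. Only about a tenth of wild-type cells should respond, so I must judge the mutant against wild type and vehicle from the same hour.

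Dead bacteria would be dark too, which means plating parallel wells. Steady counts would favor dormancy, and falling counts would leave death open.

I expect the mutant to respond early and drop to background late while wild type keeps responding. That would be a general defect. If both respond late, I can look into specific regulation or the local environment. If wild type fails, or the mutant responds at neither time, I have an assay to troubleshoot.

Could I just complement the gene or add the amino acids? No, both restore growth as well, so recovered iron transcripts wouldn't demonstrate a specific connection.

I'll start the two reporter strains on Monday and schedule Fur experiments only if the mutant responds at ten hours.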